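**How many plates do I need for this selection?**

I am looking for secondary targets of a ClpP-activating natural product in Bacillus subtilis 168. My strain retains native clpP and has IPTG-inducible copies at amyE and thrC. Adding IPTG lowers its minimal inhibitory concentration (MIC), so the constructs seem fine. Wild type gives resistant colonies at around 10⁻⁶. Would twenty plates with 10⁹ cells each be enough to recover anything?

You could get about 1,000 colonies on every plate, mostly clpP mutants. Until you measure otherwise, use cells plated times the wild-type frequency.

You would multiply the three frequencies if every copy had to fail. However, ClpP subunits mix, and an unremarkable missense variant with faulty assembly can drag functional subunits into inactive complexes. Treating such dominant alleles as rare exceptions can still leave your estimate about a hundredfold low. The drug can also induce native clpP far beyond your two constructs combined. Your lower MIC shows that they are active, but says nothing about masking.

Here is how I would proceed.

1. Quantify ClpP in wild type and your strain with no additions, IPTG alone, drug alone, and both. Use the drug-treated samples to estimate what each locus contributes.

2. Run a small selection from independent cultures of both strains, spreading 10⁷ to 10⁸ cells per plate.

3. Determine the isolates' MICs across a broad dilution series. Use around 10⁴ cells per well so that spontaneous mutants rarely interfere. Tentatively attribute high MICs to the strongest locus and middling ones to weaker loci. A middling MIC alone does not indicate a new target.

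4. Amplify and sequence the three genes and their promoters individually from representatives of each class. Save whole genomes for isolates with no changes there, and expect few if any.

5. Test dominance by assaying a constant amount of purified wild-type ClpP with one to four times as much mutant protein, including an unrelated protein control. Tag the two forms differently and look for mixed complexes on native-gel immunoblots.

The evidence here covers very few strains and variants, so trust your own small selection. If the frequency has not dropped, revisit the design before pouring more plates. Balancing expression is an untested option, and even poorly expressed copies can produce resistant mutants.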